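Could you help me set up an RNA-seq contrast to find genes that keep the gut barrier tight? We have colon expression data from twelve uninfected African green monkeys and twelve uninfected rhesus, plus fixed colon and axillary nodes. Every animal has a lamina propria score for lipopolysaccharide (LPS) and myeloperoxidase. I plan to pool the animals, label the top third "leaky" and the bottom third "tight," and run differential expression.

Fix the labels first, because that split will probably just separate the species. Healthy green monkeys carry more of both markers than healthy rhesus, matching some chronically SIV-infected rhesus, while keeping intact epithelium and almost LPS-free peripheral nodes. Your "barrier genes" could simply be species differences.

Compare each score with its own species' healthy range. Call an animal leaky only if an elevated score accompanies breaks in claudin-3 staining and microbial products in the axillary node. Then test expression within species. These uninfected animals may provide no leaky group at all.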